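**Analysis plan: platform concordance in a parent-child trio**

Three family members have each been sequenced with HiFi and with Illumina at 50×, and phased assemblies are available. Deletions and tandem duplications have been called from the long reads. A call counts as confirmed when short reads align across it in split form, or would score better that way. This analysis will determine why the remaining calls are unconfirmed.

Repeat annotation alone will not determine cause, since most unconfirmed duplications are expected to have distinctive but poorly sequenced junctions.

**Alleles.** Variants at least 4 kb apart will be assembled from allele-separated reads with 2 kb flanks. Acceptance requires a single event of the anticipated size, a minimum of three closely matching spanning reads and no residual haplotype variants.

**Primary measures.** Distinctiveness will be the share of read-length, breakpoint-crossing windows whose alignment score rises when only the variant is introduced into the local reference. Clean coverage will be the number of Illumina reads mapping across the assembled breakpoint without mismatches or indels. Confirmed calls will supply its baseline.

**Classification.** Distinctiveness under 0.3 will denote an uninformative junction. Values of 0.5 or greater with clean coverage under five will suggest poor sequencing. Calls high on both will prompt a pipeline review. Joint class fractions will be reported by variant type.

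**Verification.** Reads simulated from the assemblies at matching length and depth should restore support at distinctive junctions if sequencing is responsible. No specific mechanism will be inferred from these counts.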